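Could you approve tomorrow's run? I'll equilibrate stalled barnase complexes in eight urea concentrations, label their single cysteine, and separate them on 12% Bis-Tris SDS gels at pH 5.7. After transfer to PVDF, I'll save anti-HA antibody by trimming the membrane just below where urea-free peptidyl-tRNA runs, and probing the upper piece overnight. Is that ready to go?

Your cut lets one sample stand for all the others, although each has had a different pretreatment. Molecules don't always forget such differences on a denaturing gel, so a boundary that suits the reference may exclude the rest. You could throw away unlabelled signal from the middle of the titration, and make the domain seem more unfolded there.

Keep the membrane whole. For unknown reasons, peptidyl-tRNA can drop below its usual position after incubation in intermediate urea. The evidence is limited to one protein system, so you must find the size of any drop yourself. Run the series once without label, beside portions digested with RNase A after incubation. If those come out level, the drop depends on the tRNA and shouldn't be scored as cleavage or unfolding. Use the undigested lanes to position your quantification boxes individually.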